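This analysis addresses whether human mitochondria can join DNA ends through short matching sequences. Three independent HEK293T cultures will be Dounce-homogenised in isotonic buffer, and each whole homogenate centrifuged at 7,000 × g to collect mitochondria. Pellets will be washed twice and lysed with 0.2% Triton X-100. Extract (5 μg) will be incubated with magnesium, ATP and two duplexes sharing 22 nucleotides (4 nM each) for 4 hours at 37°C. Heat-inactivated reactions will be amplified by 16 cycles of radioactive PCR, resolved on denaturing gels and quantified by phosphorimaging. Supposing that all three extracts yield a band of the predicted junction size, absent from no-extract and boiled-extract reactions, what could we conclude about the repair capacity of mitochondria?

I'll start with what the spin collects. Dounce homogenisation leaves nuclei and some unbroken cells, and both sediment well below 7,000 × g. Because the whole homogenate is spun without a low-speed clearing step, essentially all of them join the mitochondria. Washing simply pellets them again.

Next, Triton opens mitochondria, but it also permeabilises nuclei and surviving cells, releasing some of their PARP1, MRE11, polymerase theta and ligases. Could that be enough to matter? Four hours of incubation followed by radioactive PCR could reveal even modest contamination, and here I expect most of the culture's nuclei in the pellet. Boiling destroys enzymes from either compartment, so the controls cannot distinguish them.

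I also wonder whether PCR could join the substrates through their shared 22 nucleotides. The blank controls argue against that for untouched DNA, although extract nucleases could expose the overlap and help it along.

I would conclude only that a crude pellet contains heat-sensitive activity consistent with microhomology-mediated joining, which cannot be assigned to mitochondria. I would clear the homogenate twice at roughly 600 to 1,000 × g, gradient-purify and protease-treat the intact mitochondria, then check that activity follows a matrix marker such as TFAM rather than histone H3, lamin or PCNA.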